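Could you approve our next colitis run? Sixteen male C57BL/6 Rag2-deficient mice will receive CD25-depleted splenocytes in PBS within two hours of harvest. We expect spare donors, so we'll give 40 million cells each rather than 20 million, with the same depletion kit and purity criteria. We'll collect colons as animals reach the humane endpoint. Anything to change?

Yes, the dose. Purity criteria describe percentages on the day of injection. What a graft grows into also depends on how many cells of each kind arrive, and extra cells can strengthen its self-control more than its attack.

Your change lifts conventional CD4 cells from around 3 million to 6 million. At that number, with the spleen's B cells and the CD25−Foxp3+ cells your kit misses, regulatory T cells recover well enough to prevent colitis. Most of your mice may never reach endpoint, and you could wait months for nothing.

Go back to 20 million, since doubling can protect even at identical proportions. Stain for CD4, CD25, Foxp3 and B220, and confirm about 3 million viable CD4+CD25− cells per mouse. If you really need more T cells, deplete B cells or purify CD4 cells, which stay pathogenic at 6–10 million. Either way, book histology for about day 28.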